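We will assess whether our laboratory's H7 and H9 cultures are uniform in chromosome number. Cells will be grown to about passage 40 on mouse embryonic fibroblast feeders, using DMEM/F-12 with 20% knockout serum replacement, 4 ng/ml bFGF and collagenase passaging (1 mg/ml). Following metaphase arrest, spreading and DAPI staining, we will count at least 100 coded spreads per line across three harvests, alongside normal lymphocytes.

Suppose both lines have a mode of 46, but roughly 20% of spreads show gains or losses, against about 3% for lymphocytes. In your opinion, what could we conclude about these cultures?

The comparison is roughly 20 abnormal spreads per hundred against three, in two lines sampled over three harvests. What matters is whether anything besides chromosome number could produce that gap.

The main candidate is preparation. Stem cells and lymphocytes swell and spread differently, so their artefact rates need not cancel exactly. However, artefact would have to be nearly seven times the entire lymphocyte rate to explain everything, and even a tripled background would leave about 11 points. Breakage also mainly produces losses, so gains in well-isolated spreads argue for real variation. Gains and losses should be reported separately, since an excess consisting almost wholly of losses would be less convincing.

Feeders are another difference, as only the stem cell harvests contain mouse cells. Inactivated feeders contribute very few metaphases, though, and their telocentric chromosomes with DAPI-bright centromeric regions are readily recognised. They are not a plausible source of one spread in five.

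Finally, collagenase passaging, the medium or 40 passages of growth might themselves promote abnormal cells. Any cells arising that way would still be real members of these cultures. This possibility limits claims about the cause, or about H7 and H9 elsewhere, but does not affect the question being asked.

The reasonable conclusion is that both cultures are mosaic in chromosome number, with a majority of dividing cells at 46 and a substantial aneuploid minority. That minority is roughly a fifth as scored, with sampling uncertainty of about eight points either way and probably some inflation from spreading losses, so 17% should not be presented as an exact corrected rate. The counts do not show whether the variation is sporadic or clonal, which would require identifying the chromosomes by banding or FISH.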